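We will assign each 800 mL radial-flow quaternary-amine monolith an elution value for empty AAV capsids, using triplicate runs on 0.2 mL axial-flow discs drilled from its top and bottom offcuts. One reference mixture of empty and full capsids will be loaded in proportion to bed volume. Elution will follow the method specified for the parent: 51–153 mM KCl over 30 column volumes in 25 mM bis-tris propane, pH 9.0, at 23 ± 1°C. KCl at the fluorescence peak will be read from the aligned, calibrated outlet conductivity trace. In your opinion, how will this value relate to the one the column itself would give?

Let's start with what releases a capsid: the local salt concentration, given the surface chemistry, pH and temperature. We have matched those conditions, the load per bed volume and the gradient slope, 3.4 mM per column volume.

Could geometry matter? Velocity changes across a radial bed, but monolith transport is convective, so retention depends very little on velocity. We would mainly expect a change in peak shape.

Dead volume looks more threatening, because our disc gradient is only 6 mL long. An uncorrected 0.1 mL offset would cost 1.7 mM. However, we read aligned outlet conductivity, which removes the delay. A 3 mM error would need nearly 0.2 mL of residual misalignment, which is unlikely. Extra mixing mostly broadens the peak.

Finally, are the offcuts representative? They share the parent's polymerisation and, we assume, its functionalisation. Comparing top with bottom would reveal a substantial lengthwise gradient in chemistry.

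So we should expect the disc value to closely match the column's own, to within roughly 1–2 mM KCl. Provided top and bottom agree, we can assign their mean without a scale correction, although peak width and empty/full resolution may differ.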